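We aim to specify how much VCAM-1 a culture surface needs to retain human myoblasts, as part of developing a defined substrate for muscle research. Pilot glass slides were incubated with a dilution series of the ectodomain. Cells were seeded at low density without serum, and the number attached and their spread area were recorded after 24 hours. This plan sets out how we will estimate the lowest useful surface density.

Cell counts on coated glass combine adhesion to the coating with background adhesion, apparently to proteins the cells deposit. That background can flatten a dose curve, so the pilot cannot establish a minimum. Reports are mixed and myoblasts may differ from neural cultures, so we will measure it on untreated slides.

Our estimate will come from slides passivated with polyethylene glycol (PEG) silane between hexagonally arranged 5 nm gold dots. The dots will receive thiol-nitrilotriacetic acid, nickel, and then VCAM-1 oriented by a membrane-proximal His tag (1 µg/mL in PBS, overnight, 4°C). Five washes of 15 minutes will precede seeding.

Spacings will run from 30 to 140 nm, and wider if attachment persists. We will convert each spacing d, measured in nanometers by electron microscopy, to 1.155 × 10⁶/d² molecules/µm², assuming single occupancy.

A batch qualifies only if PEG-only slides remain essentially cell-free for 24 hours, staining and cells respect the pattern border, and laminin controls support attachment. Counts and areas will be analyzed separately, with extra spacings wherever either drops sharply.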